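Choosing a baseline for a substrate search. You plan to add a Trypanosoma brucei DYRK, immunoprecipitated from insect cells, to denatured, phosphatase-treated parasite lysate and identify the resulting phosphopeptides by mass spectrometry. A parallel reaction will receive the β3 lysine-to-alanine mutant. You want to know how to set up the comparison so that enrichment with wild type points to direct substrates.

Measure the mutant's activity before committing any lysate. In one divergent T. brucei DYRK, this substitution leaves roughly half of wild-type activity on a generic substrate in vitro. If that carried over to your lysate, true targets would be enriched only about twofold and could miss your cutoff. A phenotype offers no reassurance: the same mutant dominantly blunts growth arrest like a knockout, while several nearly inactive mutants do not.

1. Prepare wild type, mutant and a mock purification from cells lacking the construct.
2. Match enzyme amounts by blot, and assay all three in the linear range at the ATP concentration planned for the lysate.
3. If the mutant is near mock and wild type is far higher, keep it and make no more mutants.
4. If it is well above mock, assay a fresh preparation alongside catalytic-aspartate and activation-loop mutants. Improve the purification if all remain high.

For that DYRK, one activation-loop mutant works as a low-activity control in such lysate, though it has not been shown to uncover more substrates. Use as your baseline whichever well-expressed mutant measures near background.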